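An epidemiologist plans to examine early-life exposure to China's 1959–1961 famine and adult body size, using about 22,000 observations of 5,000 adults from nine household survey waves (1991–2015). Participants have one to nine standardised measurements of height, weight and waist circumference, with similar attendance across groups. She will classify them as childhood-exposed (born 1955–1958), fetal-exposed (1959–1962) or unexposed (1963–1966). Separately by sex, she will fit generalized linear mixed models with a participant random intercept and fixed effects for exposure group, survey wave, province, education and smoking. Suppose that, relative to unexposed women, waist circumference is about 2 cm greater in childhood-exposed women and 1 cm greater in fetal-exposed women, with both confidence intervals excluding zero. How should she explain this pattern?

I start by picturing three women measured in the same survey. In 1991, the childhood-exposed woman is about 34, the fetal-exposed woman 30 and the unexposed woman 26. By 2015 they are about 58, 54 and 50. At every visit, the tape records bodies at different stages of adult life, and waists generally widen through these years, with childbearing, declining activity and eventually menopause.

Does the model allow for that? Survey wave compares women at the same date, which leaves the age gaps of eight and four years intact. The random intercept handles repeated measurements but does not remove a systematic age difference between groups. Education, smoking and province do not remove it either.

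To explain the whole result, waist circumference would need to rise by only 0.25 cm per year of age. My rough expectation for women at these ages is a few tenths of a centimetre per year, so ageing is easily large enough. It also predicts the two-to-one pattern, since twice the age gap gives twice the difference. Confidence intervals excluding zero cannot distinguish this from a famine effect.

I would be tempted simply to add age, but age equals survey year minus birth year, and birth year defines exposure. With wave already included, the separation would rest on small age differences within groups and on assumptions about the shape of the trends. Comparing women at the same age instead means comparing different years during rapid economic change.

I would have her report the pattern as most likely reflecting age, without claiming that famine enlarged waists or that childhood was the more sensitive window. To test for a famine effect, she should add older, pre-famine births to form an age-balanced comparison, look for a departure from a smooth birth-year trend, and preferably compare cohort differences between more and less severely affected areas.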